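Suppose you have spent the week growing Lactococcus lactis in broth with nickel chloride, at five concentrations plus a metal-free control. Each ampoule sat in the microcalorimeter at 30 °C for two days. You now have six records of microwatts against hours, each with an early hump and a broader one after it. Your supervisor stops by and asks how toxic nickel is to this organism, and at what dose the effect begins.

Most of us would fit an exponential to the first rise and compare rates. But that number says nothing about the second hump, where the cells have changed metabolism and may be far more sensitive. It also blends two things, how fast cells grow when fully fed and how well they cope with limited nutrient. Push those in opposite directions and nickel looks harmless.

So we want two numbers for each hump. Replace time with cumulative heat, H, and plot heat flow, P, against it. Lags vanish, and exponential growth turns straight. Use the peaks and shoulders to cut out successive phases. Don't add them together, don't restart H, and drop the transitions and any stress tail.

Provided heat follows biomass, each piece is modeled as P = r0·H·(H0 − H)/(H0 − H + Hf). Think of r0 as top speed, H0 as the heat at which food would run out, and Hf as the half-saturation constant in joules. A big Hf means poor apparent affinity. If you inoculated heavily, add the inoculum's heat equivalent to that first H.

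How do you fit it? Read off the summit, (Hm, Pm), and try values of s between 0.5 and 1. Each gives H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. Take the closest fit, trying neighboring summits too.

You want residual scatter under roughly 1.5% of peak power, an opening slope near r0·H0/(H0 + Hf) for hump one, and answers that survive changes in window and summit height. Near s = 0.5 the two parameters blur together, and a hump peaking before half of H0 shouldn't be fitted.

Now comes the payoff. For each hump, calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control, plot them, and connect rising doses. The control is at (0.5, 0.5). Straight down means lost speed, toward the origin means lost affinity, and sideways means compensation.

Show your supervisor both coordinates for both humps, and the dose where either hump first departs. Replicate that dose, because this approach rests on few traces, and don't claim a mechanism from it.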